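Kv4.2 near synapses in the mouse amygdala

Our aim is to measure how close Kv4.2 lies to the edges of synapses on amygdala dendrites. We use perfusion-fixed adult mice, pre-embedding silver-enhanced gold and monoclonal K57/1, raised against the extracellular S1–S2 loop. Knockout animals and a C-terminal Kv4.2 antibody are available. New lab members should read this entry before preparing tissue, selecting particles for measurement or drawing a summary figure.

1. Plan around gold on the cytoplasmic side. This matters more than any later choice. A topology diagram suggests external labeling, but in fixed amygdala K57/1 lines the inside of extrasynaptic membranes. Selecting only external particles would leave you measuring a small, misleading remainder.

2. Permeabilize the pilot. After fixation in 4% formaldehyde, 0.05% glutaraldehyde and picric acid, cryoprotect with sucrose and freeze-thaw. Reagents need a route into the cell even though the epitope is nominally extracellular.

3. Tally inner and outer particles separately where the bilayer is crisp. Tilted membranes make the side ambiguous. The evidence for the reversal is thin and qualitative, so verify it in our tissue.

4. Stain companion sections with the C-terminal antibody. It shows what cytoplasmic Kv4.2 labeling looks like under our conditions, and K57/1 should match it in side and distribution.

5. Verify with peroxidase or SDS-digested replicas, since neither depends on silver grain placement. Peroxidase product spreads but should lie within dendrites. On replicas, expect protoplasmic-face labeling and inspect both faces, because the exoplasmic face alone may look empty.

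6. Carry knockout tissue through every step, preferably with an independent marker to locate the same cell type. Loss of labeling, together with the match in step 4, justifies accepting inner particles. It establishes dependence on Kv4.2 without revealing the epitope bound.

7. Define eligible particles from the side you observed, then measure their distances to synaptic edges. Design double labeling on the same basis. Markers on opposite fracture faces require matched complementary replicas, because a single replica shows only one face of each membrane patch.

8. Draw the predicted epitope and the observed gold with different symbols. The mismatch has no demonstrated cause and does not overturn native topology or predict binding to live cells.

9. Repeat these checks for any new antibody or preparation, because this behavior cannot be assumed to carry over.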